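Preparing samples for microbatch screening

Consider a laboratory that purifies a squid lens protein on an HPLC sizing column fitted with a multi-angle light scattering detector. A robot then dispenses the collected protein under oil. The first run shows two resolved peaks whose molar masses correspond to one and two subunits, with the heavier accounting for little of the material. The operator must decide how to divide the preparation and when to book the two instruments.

Age part of the preparation before its final separation, and book the robot for immediately after that separation. Light scattering identifies the species present at injection, but cannot show whether their proportions have settled. A scarce dimer may predominate after several days in the cold, providing enough for a complete screen.

Begin by storing one third to one half of the material at 4 °C, at several mg/mL where solubility permits. Fractionate the balance, collecting each peak without the overlap, and dispense drops at once. Any surplus should be flash-frozen in small portions.

Sample the stored material every day for a minimum of three days, with a fixed load volume and concentration. Divide the dimer area by the sum of both peak areas. Use the ultraviolet trace for this, because scattering overweights heavier species. A plateau is the signal to fractionate, although rising void material or declining recovery calls for an earlier finish. Examine reducing and nonreducing gels for cleavage and disulfide bonding. Ageing serves no purpose if the proportions are constant or the protein decays.

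With the plates prepared in advance, concentrate the new pools and dispense them without delay, matching screens, mass concentration and temperature. Peak size does not predict crystallizability.

Reanalyse each pool after one day and after three. The return of the missing peak is often taken as permission to merge the pools. In fact it sets a deadline, since only one species may crystallize and a refrigerated pool may gradually stop doing so. Subsequent plates then require newly eluted or promptly frozen protein, with a thawed sample verified by HPLC.

Log the species and interval since elution for every plate, and inspect for months, as better forms can emerge late. Repeat a failing hit with fresh fractions before adjusting conditions. This practice rests on slender evidence, so the rate and the productive species must be established for each protein.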